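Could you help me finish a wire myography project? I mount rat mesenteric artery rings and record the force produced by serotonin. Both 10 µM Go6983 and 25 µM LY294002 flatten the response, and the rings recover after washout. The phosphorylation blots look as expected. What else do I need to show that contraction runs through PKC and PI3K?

Both drugs reportedly affect L-type calcium channels, so one shared action could explain both hits despite good recovery, repeats and blots. Test a chemically unrelated inhibitor for each kinase, including fresh wortmannin for PI3K, and verify kinase suppression. If contraction survives, the original hit was probably off-target. In parallel rings, titrate nifedipine and diltiazem separately, and try PMA alone, which tests sufficiency but misses atypical PKCs. Assign a kinase only when independent perturbations agree. Keep the channel explanation provisional pending knockdown and measurements of calcium entry under your original drugs.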